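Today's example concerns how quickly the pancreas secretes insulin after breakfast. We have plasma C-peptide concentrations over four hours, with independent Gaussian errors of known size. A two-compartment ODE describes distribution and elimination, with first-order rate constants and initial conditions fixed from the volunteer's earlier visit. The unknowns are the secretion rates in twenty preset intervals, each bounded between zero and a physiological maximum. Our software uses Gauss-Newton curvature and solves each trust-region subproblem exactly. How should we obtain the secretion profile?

Before accepting that solver, ask whether its curvature can be wrong. When we estimate kinetic constants, Gauss-Newton, BFGS and SR1 all supply imperfect Hessians. An exact step seems to pick up more of those imperfections, and a step within the plane of the gradient and Newton direction usually gets more starts to the best fit per gradient evaluation. Reports disagree on this, so in such a problem you should run both from common starting points.

Here, though, the kinetics are fixed and linear. Double one interval's secretion and you double its contribution to every measurement. Our objective is exactly quadratic, and Gauss-Newton gives its actual Hessian. There is no curvature error to follow, so we use the software as it stands.

First, simulate the baseline with no secretion, and then the added response to unit secretion in each interval. Put those responses in columns, and divide each row by its measurement's standard deviation to obtain J.

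Second, choose rates inside the bounds. Calculate r as prediction minus observation, divided by the standard deviation. Then g = Jᵀr and B = JᵀJ.

Third, account for the bounds. Let v contain the distances to the limits lying along −g, and write D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

Fourth, solve in all twenty dimensions. Take s = −H⁺ĝ if its length is within the radius Δ. Otherwise, find the positive λ for which s = −(H + λI)⁻¹ĝ has length Δ. Your proposed move is Ds.

Fifth, if that move leaves the allowed range, compare truncation, reflection and a constrained gradient move, and keep the largest predicted improvement. Update the radius and repeat until the scaled gradient is negligible.

Finally, restart from a few other points. The problem is convex, so all converged runs should share one objective value. Report uncertainty with the profile, because neighboring secretion rates can trade off even when the optimization is flawless.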